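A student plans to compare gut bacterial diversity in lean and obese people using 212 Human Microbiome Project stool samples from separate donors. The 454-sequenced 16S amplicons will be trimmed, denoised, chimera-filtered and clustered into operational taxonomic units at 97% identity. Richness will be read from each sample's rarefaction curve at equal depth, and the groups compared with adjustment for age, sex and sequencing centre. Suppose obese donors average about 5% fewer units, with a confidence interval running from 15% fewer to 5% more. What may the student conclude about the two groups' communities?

Rarefied richness responds to the number of distinguishable 16S sequence clusters encountered in a fixed number of reads. That depends on how many taxa are present and whether they are abundant enough to be sampled. It takes no account of their identities, so two donors could each have 200 units while sharing very few. Equal richness therefore could not establish that the communities are alike.

Residual 454 errors and chimeras also create units, and a background common to both groups would dilute a real percentage difference. As a rough illustration, if a fifth of the units were artefacts, a true 10% deficit would appear as 8%. Hiding a true 30% deficit within this interval would require about half the units to be spurious. After trimming, denoising and chimera removal, modest dilution is more plausible. Equal depth and adjustment for centre address the main ways that technical differences could instead create a group effect.

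If obesity had no association with richness at all, an estimate 5% below zero would be unremarkable. The interval implies a standard error of about five percentage points, so chance would give a difference at least this large, in either direction, about a third of the time. A true 10% deficit could produce the same observation just as readily.

The student may conclude that no difference in stool richness was detected at this depth and clustering threshold. The data are compatible with anything from 15% fewer to 5% more units in obese donors, which argues against a large loss while leaving a modest one open. This applies to the project's screened, healthy donors, among whom severe obesity was excluded. It does not show that the groups have equal richness, or the same composition or function. Comparing composition would require a separate analysis of taxon abundances and between-sample distances.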